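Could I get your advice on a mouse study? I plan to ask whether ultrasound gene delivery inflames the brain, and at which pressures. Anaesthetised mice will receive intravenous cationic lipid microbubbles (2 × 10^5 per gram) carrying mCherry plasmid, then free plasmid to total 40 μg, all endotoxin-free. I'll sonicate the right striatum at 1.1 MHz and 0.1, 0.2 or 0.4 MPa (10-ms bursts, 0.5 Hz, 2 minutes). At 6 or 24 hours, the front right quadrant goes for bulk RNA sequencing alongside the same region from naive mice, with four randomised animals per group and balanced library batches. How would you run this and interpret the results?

Let's draw the two comparisons we have. Treated against naive tells us what the whole procedure does. One pressure against another tells us what stronger sonication adds, because anaesthesia, bubbles and DNA are shared.

Could circulating cationic bubbles inflame the brain by themselves? A 25 g mouse receives five million, which for micron-sized bubbles with monolayer shells means roughly a microgram of lipid or less. Inflammatory lipoplex doses are typically tens to hundreds of times larger, and most of our material will clear through lung, liver and spleen. Bubbles alone are unlikely to produce a substantial brain signature.

Anaesthesia and bacterial plasmid DNA could also shift some transcripts, especially at six hours. However, free plasmid is degraded quickly in blood, and this background would appear at every pressure. If DNA provokes a response only where ultrasound delivers it, that is part of the inflammation we want to measure.

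We should also allow for dilution, since the focus occupies only part of the quadrant. If it were a tenth, a twentyfold local induction would read as about threefold, while a doubling would nearly vanish. We can detect a clear inflammatory response, but may miss a subtle one.

I'd run it as planned, keeping anaesthesia duration, injection-to-sonication delay, dissection and harvest time of day consistent. We would look for coordinated increases in genes such as Ccl2, Tnf, Il1b and Icam1 at six hours, then resolution or glial responses such as Gfap at 24 hours. The likeliest pattern is little at 0.1 MPa and most at 0.4 MPa. A rise above a quiet low-pressure group supports pressure-dependent inflammation and argues against the injection alone as its cause. Only if all pressures showed a similar response would we need injected, unsonicated mice to locate its source.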